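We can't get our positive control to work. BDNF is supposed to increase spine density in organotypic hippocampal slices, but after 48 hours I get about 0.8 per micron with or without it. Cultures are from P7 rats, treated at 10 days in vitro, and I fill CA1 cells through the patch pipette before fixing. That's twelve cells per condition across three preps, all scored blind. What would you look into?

My best bet is that too little active BDNF is reaching the cells. Your baseline is plausible, and a large effect should show at least a trend across three preps. I'd check these in order:

- The BDNF may be degraded, stuck to plastic or penetrating poorly. Make single-use aliquots of fresh mature BDNF with 0.1% BSA in low-binding tubes. Use 250 ng/mL beneath the insert, add about 50 µL of that on top, and refresh daily.
- Horse serum, if you use it, can alter the spine response. Step down to serum-free medium over two or three days before treating.
- You may be missing thin new spines. Count well-filled secondary and tertiary apical branches with a high-NA objective and z-steps of 0.3 µm or less, scoring spine types separately.

The quickest way to separate these is to treat sister slices with vehicle, old BDNF or fresh BDNF for 30 minutes, then blot for phospho-TrkB or phospho-ERK. If only fresh stock works, replace the old. If neither works, look at delivery and whether the vehicle signal is already high. If both work, turn to the medium and imaging.

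Should spines stay flat despite good signaling, try 72 hours and label with DiI or biolistic GFP, which gives you more cells and avoids any spine changes during patching.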